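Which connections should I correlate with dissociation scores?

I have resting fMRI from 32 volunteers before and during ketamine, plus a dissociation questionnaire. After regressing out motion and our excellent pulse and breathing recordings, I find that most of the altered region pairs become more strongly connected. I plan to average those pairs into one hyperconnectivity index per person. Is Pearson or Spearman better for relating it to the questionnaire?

Best answer: Check the index's sign first. Ketamine changes can be mostly increases after physiological or tissue regression, yet mostly decreases after independent component analysis (ICA) denoising. Even excellent recordings miss spatially structured artefacts that mimic coupling.

Run spatial ICA per scan, then regress out the noise components together with your existing terms. Compare results with and without ICA. Also add phase-randomised copies of the ICA and physiological regressors to a motion-plus-tissue model. If that reproduces the ICA result, suspect regressor count. Build your index from connections that agree across pipelines, since ICA can remove neural signal too.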